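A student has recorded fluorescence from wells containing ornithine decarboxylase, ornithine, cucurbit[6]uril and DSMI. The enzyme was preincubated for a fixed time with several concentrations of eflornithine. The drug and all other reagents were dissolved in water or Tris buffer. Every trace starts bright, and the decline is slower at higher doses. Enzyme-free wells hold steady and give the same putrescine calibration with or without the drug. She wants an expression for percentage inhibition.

These traces arise because DSMI is bright inside cucurbit[6]uril and dim once putrescine has displaced it. Over the approximately linear part of the calibration, fluorescence is F = F₀ − kP, where F₀ is the starting signal, P is putrescine concentration and k is the calibration factor. Differentiating gives dF/dt = −kv, so the reaction rate v is proportional to the downward slope.

Comparing slopes requires k to be large enough to measure and equal between wells. The first requirement fails when inhibitors bring in routine amounts of DMSO, which competes for the host and removes most of the signal at 0.5%. Here every solution is aqueous, so that competition is absent. The matching calibrations satisfy the second requirement.

She can therefore take the ordinary ratio. With treated slope sᵢ and untreated slope s₀, the factor k cancels, leaving sᵢ/s₀ = vᵢ/v₀. It follows that

percentage inhibition = 100 × (1 − sᵢ/s₀).

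She should fit the early linear portion of each existing trace, apply this formula and report the preincubation time, since eflornithine acts irreversibly.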